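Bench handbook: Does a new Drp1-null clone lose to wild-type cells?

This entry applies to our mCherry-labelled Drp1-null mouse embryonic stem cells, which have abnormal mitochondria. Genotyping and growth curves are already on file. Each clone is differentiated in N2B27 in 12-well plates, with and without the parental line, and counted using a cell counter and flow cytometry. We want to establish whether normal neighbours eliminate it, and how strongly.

Mutant counts fall in mixed wells when L-proline uptake, apparently encouraged by wild-type neighbours, silences the protective ATF4 starvation response. Amino acid shortage keeps that protection running. Plating heavily to maximise contact can therefore hide a loser, probably by exhausting proline.

1. Plate just 40,000 cells of each genotype per well, because sparse cultures eliminate losers best. Give monocultures 80,000 cells so that total density matches.
2. Add wells with half and twice those numbers. The density effect rests on limited evidence and reports conflict, so check each clone.
3. Replace the same volume of medium daily, with proline near 0.2 mM, to maintain the supply.
4. Count on days three and four, once competition has begun. Score elimination as 1 − (mutant fold expansion mixed / mutant fold expansion alone), where fold expansion is final over seeded number.
5. Use the highest-scoring density that leaves monocultures healthy. If scores are weak, try fewer cells first.
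6. Give parallel wells proline-free medium for 48 hours from day one. Restored mutant ATF4 and survival support proline-dependent competition.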